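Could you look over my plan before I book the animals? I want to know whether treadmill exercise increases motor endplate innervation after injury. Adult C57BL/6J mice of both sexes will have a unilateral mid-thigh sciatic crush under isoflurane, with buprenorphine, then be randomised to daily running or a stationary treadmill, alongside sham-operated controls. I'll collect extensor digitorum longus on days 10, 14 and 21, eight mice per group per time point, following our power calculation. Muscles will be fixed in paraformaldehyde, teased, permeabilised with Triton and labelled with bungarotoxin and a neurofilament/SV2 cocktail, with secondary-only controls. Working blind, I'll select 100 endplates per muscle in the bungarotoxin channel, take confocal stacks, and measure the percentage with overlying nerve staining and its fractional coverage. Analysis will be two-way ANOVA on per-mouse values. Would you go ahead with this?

Scoring innervation at bungarotoxin-labelled sites assumes that endplates remain recognisable after losing their nerve. If denervated receptor clusters disappeared quickly, selection would favour reinnervated junctions and inflate recovery. In adult mouse muscle, however, the clusters persist for weeks, even though receptor turnover accelerates. Selecting them in the bungarotoxin channel should therefore provide a fair denominator throughout this experiment.

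Timing matters because a crush preserves the tubes that guide regenerating axons, and mice recover quickly enough for a late comparison to miss any benefit. With a rough regeneration rate of two to three millimetres daily, a short initial delay and roughly two centimetres to travel, axons should reach the extensor digitorum longus during the second week. Days 10 and 14 should capture that transition. Occupancy may approach its ceiling by day 21, but fractional coverage can still reveal differences in maturation.

Residual staining from the original terminals could be mistaken for regeneration, but those terminals degenerate within the first few days, well before collection. Neurofilament alone would underrepresent terminal area, a weakness that SV2 addresses. If the primary antibodies are mouse monoclonals, endogenous immunoglobulin could add background in denervated muscle, which the secondary-only controls should reveal. Teasing and permeabilising this small muscle should allow adequate antibody access, and confocal stacks help distinguish true contact from passing axons.

The injury could also prevent the intended exercise, yet mice generally manage treadmill running after a unilateral crush. The stationary treadmill group shares the handling and surroundings, while buprenorphine is given to both injured groups and should not bias their comparison. Sham animals establish the coverage expected at intact junctions.

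None of these risks appears large enough to justify a change, so the animals can be booked and the study run as planned. It is fairly likely to detect a meaningful effect on anatomical reinnervation, with the two earlier collections offering the best chance of showing that exercise speeds the return of axons.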